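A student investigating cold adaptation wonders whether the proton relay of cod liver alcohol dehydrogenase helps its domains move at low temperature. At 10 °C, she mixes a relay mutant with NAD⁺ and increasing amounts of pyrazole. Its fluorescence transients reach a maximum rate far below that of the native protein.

**What might a quick reading get wrong?** It could blame sluggish domains for slow deprotonation of bound pyrazole. That step is first-order, so it survives saturation, and relay damage can make it limiting.

**What should she measure next?** She should record tryptophan quenching in both proteins with trifluoroethanol, which forms no adduct, and already ionized caprate, varying cofactor and trap.

**How does that decide the matter?** Closure occurring before trap binding has identical constants whichever trap follows. Agreement supports her first reading. Otherwise, she should fit the fastest trap's curves globally for a model-dependent estimate.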